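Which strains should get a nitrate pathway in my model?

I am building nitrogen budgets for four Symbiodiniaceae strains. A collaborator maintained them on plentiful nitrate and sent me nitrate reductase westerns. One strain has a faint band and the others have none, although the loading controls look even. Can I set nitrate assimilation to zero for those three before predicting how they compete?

No, because that could remove a pathway they are using. Symbiodiniaceae kept on abundant nitrate often contain little detectable nitrate reductase, so your predicted winner might simply be the strain that scraped above the detection limit.

Ask your collaborator to repeat the blots under conditions that make the protein accumulate. At least three cultures per strain should spend four days without nitrogen. After taking a baseline, divide each among 500 μM nitrate, 500 μM ammonium and no nitrogen. Keep them under roughly 150 μmol photons per square metre per second, and collect and promptly extract cells at three and six hours. Timing may differ among strains, so pilot it.

Look for a nitrate-dependent rise in the background-corrected 110 kDa band divided by cytochrome f. Purified plant enzyme and a known induced extract will help you interpret any remaining blanks.

Even a strong induced band cannot supply a flux, since blots also pick up inactive protein. For your model's rates, measure incorporation of nitrogen-15 from labelled nitrate under the conditions you intend to simulate.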